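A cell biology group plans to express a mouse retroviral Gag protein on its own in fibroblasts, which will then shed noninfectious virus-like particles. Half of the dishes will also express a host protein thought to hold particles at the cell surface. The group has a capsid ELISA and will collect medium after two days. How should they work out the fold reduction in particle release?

Start with what the ELISA detects. Capsid in cleared medium is M = P + S, where P can be pelleted and S cannot. Defining f = P/M gives P = fM. Dividing control by restricted then gives:

pellet ratio = medium ratio × f(control) / f(restricted).

The medium ratio therefore matches the pellet ratio only when the fractions match. For HIV-1 with and without Vpu in HeLa cells, a roughly 5–8-fold difference in medium can be about 20-fold in pellets. The cause is unsettled and results differ between labs, so treat this as a risk to check in fibroblasts.

Clear each supernatant at 800 g for 8 minutes and save some as input. Spin equal volumes at 23,000 g for three hours. Assay input, pellet and remainder with one ELISA in matched buffer. If the last two amounts do not add up to the first, fix recovery or interference before calculating f. Measure cell-associated capsid to compare total production, since unequal expression shifts both ratios. If the ratios differ, report both with recovery.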